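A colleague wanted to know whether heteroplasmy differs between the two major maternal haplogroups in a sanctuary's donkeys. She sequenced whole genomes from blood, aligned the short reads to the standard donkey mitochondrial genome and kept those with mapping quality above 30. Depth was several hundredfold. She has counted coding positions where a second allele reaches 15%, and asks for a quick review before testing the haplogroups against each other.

Remap each donkey to a complete mitochondrial reference from its own haplogroup, and recount before testing or excluding any animal. A reference from another deep lineage can substantially inflate apparent heteroplasmy, so expect the more distant haplogroup to score higher even without a biological difference. High depth, strict mapping quality and the 15% cutoff do not prevent this. To check, map everyone to both references with identical settings and see whether each group looks worse on the other's. Then compare the haplogroups using only their matched counts.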